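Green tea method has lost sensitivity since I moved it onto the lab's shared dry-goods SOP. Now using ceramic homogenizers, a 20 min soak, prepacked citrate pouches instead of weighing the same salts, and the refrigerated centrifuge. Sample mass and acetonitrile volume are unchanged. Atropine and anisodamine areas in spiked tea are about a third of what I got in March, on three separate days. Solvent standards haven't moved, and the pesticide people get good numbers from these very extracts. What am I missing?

My best bet is the water added for the soak, assuming your March method used less or none. Atropine and anisodamine are almost fully protonated at citrate pH, so they probably stay in the water layer you discard, while neutral pesticides still move into the acetonitrile. Try acetonitrile alone on the dry powder, shaking for 30 minutes before adding the salts.

To check, compare raw areas from tea spiked before extraction, blank extract spiked just before injection, and a solvent standard, all at the same nominal final concentration. The likely causes, in order, are:

- The alkaloids are staying in the water layer. The pre-extraction spike will be well below the post-extraction one, and should improve without water. Cold centrifugation can also change the split, so try spinning at room temperature.
- The extract is suppressing ionization, since fully hydrated tea releases more caffeine and polyphenols. The post-extraction spike will be well below the solvent standard. Dilute five- and tenfold with starting mobile phase and see whether the dilution-corrected area rises. If so, drop the soak, or adjust the gradient to move the alkaloids away from caffeine and catechins.
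- The spike is binding to the leaf during the longer contact. This also lowers only the pre-extraction spike, but improves if you spike after the soak. Fix it with acidified extraction, since spiking later would only hide the loss.

In the same batch, prepare duplicates by the March method, the new SOP, the SOP without water, and the SOP with only the spin temperature reverted. Use one tea lot, equal acetonitrile volumes and fresh spiking solution throughout. I'd leave the ceramics and pouches until last.

If the shared SOP can't change, extract separately, either dry as above or with methanol/water/formic acid (75:25:0.4), using 20 mL for 2 g and cleaning up on mixed-mode cation exchange. Water is fine there because no layer is discarded. Dry acetonitrile may extract native alkaloids less readily than spikes, so compare the two on naturally contaminated or reference tea before adopting it.

Labeled atropine added at the start is worthwhile, though it corrects the result without restoring sensitivity. Recheck your quantification limit before reporting any negatives obtained since the switch.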